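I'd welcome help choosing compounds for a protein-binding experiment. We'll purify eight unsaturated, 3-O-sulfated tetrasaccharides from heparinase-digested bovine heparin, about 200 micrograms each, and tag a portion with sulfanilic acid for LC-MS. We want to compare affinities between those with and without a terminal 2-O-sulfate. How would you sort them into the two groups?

Your comparison hangs on a yes-or-no classification, so consider what else your test needs before it says yes. Anything lacking that extra ingredient lands in the wrong group. In T cell screening, for instance, cytokine output misses some recognition that granule release detects, probably because cytokines have the higher triggering threshold.

Sorting by Δ4,5-glycuronidase cleavage has that weakness. It requires a free 2-OH, but probably also depends on the adjacent glucosamine's 6-O-sulfation. Your "sulfated" group would collect unsulfated members, distorting any affinity difference.

Resistance is common among these tetrasaccharides even without the 2-O-sulfate, so sort with Δ4,5 2-O-sulfatase. Incubate tagged aliquots with 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature, including a known positive. Those that shed 79.96 Da and shift retention are 2-O-sulfated. Their untagged counterparts should peak about 2 nm below 2-OH references, around 232 nm. Admit a compound to either group only when enzyme and spectrum agree.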